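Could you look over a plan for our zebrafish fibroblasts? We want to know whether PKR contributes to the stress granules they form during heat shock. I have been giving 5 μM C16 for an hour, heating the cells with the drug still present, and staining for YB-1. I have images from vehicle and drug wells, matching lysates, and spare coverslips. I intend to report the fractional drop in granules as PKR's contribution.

First measure whether C16 moves nuclear proteins. In rat kidney cells, this pretreatment can nearly abolish even HRI-driven granules without lowering eIF2α phosphorylation. Like actinomycin D, it sends HuR and TIA-1 into the cytoplasm.

Stain HuR after vehicle or C16, with and without heat, and divide each cell's mean nuclear intensity by its mean cytoplasmic intensity. Blot your lysates for phospho-eIF2α. If the ratio falls below vehicle, especially with phosphorylation intact, you cannot assign the drop to PKR, so deplete PKR genetically. The link to relocation is correlative, and fish cells may differ.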